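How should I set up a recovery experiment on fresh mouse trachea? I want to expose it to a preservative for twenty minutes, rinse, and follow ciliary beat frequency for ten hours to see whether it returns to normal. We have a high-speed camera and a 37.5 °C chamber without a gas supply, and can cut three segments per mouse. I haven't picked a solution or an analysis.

Best answer: "Returns to normal" assumes that normal stays put while you wait. An isolated organ may speed up or run down with no treatment at all, so reaching its old value needn't mean that it has recovered, and missing that value needn't mean lasting injury.

Your bath decides which error you risk. With only sodium and potassium chlorides, healthy mouse trachea slows from about 24 to 17 Hz in six hours, which would resemble persistent toxicity. With glucose it accelerates by roughly a third, so a segment that regains its starting rate could still be well behind healthy tissue. The reason for the rise is unknown, and serum-supplemented L-15 doesn't remove it.

Per litre, dissolve 8.77 g NaCl, 0.309 g KCl and 1.80 g anhydrous D-glucose, giving 150, 4.15 and 10 mM. This sustains frequency for twelve hours at 37.5 °C without added calcium, magnesium, buffer or CO₂. Use it from dissection onwards. The evidence is limited and covers frequency only, so check pH, bead flow and beating-cell counts in a ten-hour pilot.

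Then give one segment from each mouse a sham exposure and identical rinses. Film it whenever you film the exposed tissue, and define recovery as catching up with that segment.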